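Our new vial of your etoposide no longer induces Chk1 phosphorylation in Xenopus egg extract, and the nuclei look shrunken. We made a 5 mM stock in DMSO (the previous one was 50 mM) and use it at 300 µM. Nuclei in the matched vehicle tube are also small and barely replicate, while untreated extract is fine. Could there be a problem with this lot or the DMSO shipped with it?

The likeliest cause is too much DMSO. Reaching 300 µM from a 5 mM stock puts 6% DMSO in the extract, compared with 0.6% from your old stock. That is enough to impair nuclear assembly and replication, as your vehicle tube shows. Chk1 phosphorylation after etoposide depends largely on replication in this system, so it would disappear too.

Make a 50 mM stock (29.4 mg/ml) and keep final DMSO below about 1%. Add 0.6 µl per 100 µl of extract and mix gently but thoroughly. Store single-use aliquots at −20 °C. If the whole vial is already at 5 mM, a 1:100 dilution gives 50 µM at 1% DMSO, which is worth trying, although the signal may be weaker.

To confirm, run untreated extract alongside 0.6% and 6% of the supplied DMSO, 0.6% of fresh anhydrous DMSO, and 300 µM etoposide from the 50 mM stock. Include the old stock if any remains. Check nuclei at 30 to 40 minutes and phospho-Chk1 at 60 to 90 minutes.

Judge the solvent from the drug-free tubes, since etoposide added with the sperm can itself stunt nuclei by trapping topoisomerase II on decondensing chromatin. This varies between labs, so check by also adding it about 30 minutes after the sperm.

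If 6% DMSO gives small nuclei and 0.6% does not, concentration explains it. If the supplied DMSO also harms nuclei at 0.6%, remake the stock in fresh solvent. If vehicle nuclei look healthy but only the old etoposide induces phospho-Chk1, send technical support the lot number and blot and request a replacement.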